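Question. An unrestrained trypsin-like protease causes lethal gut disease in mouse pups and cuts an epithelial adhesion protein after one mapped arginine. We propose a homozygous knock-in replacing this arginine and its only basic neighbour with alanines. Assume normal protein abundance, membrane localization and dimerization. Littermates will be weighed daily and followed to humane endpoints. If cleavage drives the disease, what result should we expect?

Model answer. The usual worry, that the protease will shift to the neighbouring residue, can be dismissed because that residue is also replaced.

More troubling is that the protein's competence is inferred from its amount and arrangement. A part can look normal while the machinery it serves fails, so such evidence overstates function. In cells with defective mitochondrial ribosomes, for example, one subunit of respiratory complex IV can give a normal band although the enzyme's activity is low.

Here the reassuring band is the adhesion protein, and the unmeasured activity is sealing the intestine. This double mutant can behave like a null, with death at around two to three weeks even without the disease background. Expect sick pups, therefore, even if the hypothesis is correct, and a temptation to reject it. The substitutions may harm the structure or block necessary cleavage too completely. The evidence, from one protein, does not distinguish these.

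An informative experiment changes only the mapped P1 arginine, preferably to glutamine, which leaves little excess cutting for a second change to prevent. Establish survival, histology and permeability in otherwise normal homozygotes against wild-type, substrate-null and protease-null controls, rejecting an allele that matches the substrate null. Then assess rescue histologically at about five days, before the single mutant's own defects develop.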